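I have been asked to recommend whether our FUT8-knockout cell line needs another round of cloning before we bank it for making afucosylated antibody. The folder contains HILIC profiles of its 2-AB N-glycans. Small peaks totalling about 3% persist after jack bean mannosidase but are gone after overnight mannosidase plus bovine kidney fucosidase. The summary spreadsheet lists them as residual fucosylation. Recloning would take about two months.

I cannot justify recloning from that figure yet. Kidney fucosidase can contain up to about 0.2% β-N-acetylglucosaminidase, which may remove terminal GlcNAc overnight and let mannosidase erase fucose-free glycans. I will digest a fresh aliquot with glucosaminidase alone, beside an untreated control, and see whether these peaks move. Since capped glycans could also carry fucose, I will get masses to distinguish an extra GlcNAc (203.08 Da) from fucose (146.06 Da). Only peaks with confirmed fucose, quantified before digestion, will count towards my recommendation. For now, the 3% is unassigned.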